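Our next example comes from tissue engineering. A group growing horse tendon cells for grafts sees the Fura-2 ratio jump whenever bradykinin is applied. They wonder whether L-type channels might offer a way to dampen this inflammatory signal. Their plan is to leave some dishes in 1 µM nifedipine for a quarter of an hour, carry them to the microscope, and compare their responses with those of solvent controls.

That quarter of an hour needs watching. Nifedipine itself can elevate calcium in certain non-excitable cells, making the next response look blocked. Evidence is slim, and tendon cells may differ, so check.

First ask whether depolarisation admits calcium, substituting 50 mM KCl for equal NaCl. If bradykinin-responsive cells stay quiet, L-type channels probably aren't involved. Otherwise, film two untreated minutes and the entire drug exposure, and do likewise for solvent. Add bradykinin only if the trace holds level. Any rise caused by nifedipine, however brief, disqualifies it as your test.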